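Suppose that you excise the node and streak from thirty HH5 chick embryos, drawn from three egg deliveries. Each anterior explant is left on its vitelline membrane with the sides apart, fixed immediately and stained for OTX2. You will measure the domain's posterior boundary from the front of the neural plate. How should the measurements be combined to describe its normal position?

Model answer: Measuring position in divided tissue raises the possibility that the pieces have travelled. That requires a period of growth and folding. Over a day in loose culture, separated neural halves collide and push backwards into the slot, often bringing OTX2 behind the hindbrain marker KROX20. This is why cultured explants are closed and tightly fenced.

These specimens are fixed as soon as they are cut, so no such growth occurs, and they need neither closure nor a barrier. Take the boundaries at face value. Average left and right to obtain one value per embryo, then report the mean and spread, showing the three deliveries separately as well.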